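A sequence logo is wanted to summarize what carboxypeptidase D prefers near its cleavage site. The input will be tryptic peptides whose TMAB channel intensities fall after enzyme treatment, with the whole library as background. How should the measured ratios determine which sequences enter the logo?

In bench experience, TMAB peptides containing Cys, Tyr or His vary across channels without tracking enzyme dose. Model the treated-to-control ratio as R = (1 − c)k, where c is cleavage and k is nonenzymatic variation. Then 1 − R equals c only when k is one. We assume this holds approximately for other peptides, but cannot for these, so false substrates could shape the logo. Exclusion is workable, though not demonstrably better than no filtering. Remove these sequences, unmodified forms too, from both substrates and background, and mark the three residues untested.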